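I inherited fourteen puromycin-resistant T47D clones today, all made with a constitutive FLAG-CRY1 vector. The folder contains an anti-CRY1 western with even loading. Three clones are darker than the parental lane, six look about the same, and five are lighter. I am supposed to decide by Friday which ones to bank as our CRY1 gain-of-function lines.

What catches my eye is that the constitutively expressed protein represses its own gene. CRY1 also suppresses its PER stabilizers, so a functioning clone could contain less total protein than parental cells, even with far more mRNA. How often that happens is unclear, but this western cannot eliminate anything. I will blot all fourteen for full-length FLAG-CRY1, accept faint bands, and measure the target transcript DBP in every positive clone. I will bank those whose DBP repeatedly falls below parental by more than control variation, however light their lanes.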